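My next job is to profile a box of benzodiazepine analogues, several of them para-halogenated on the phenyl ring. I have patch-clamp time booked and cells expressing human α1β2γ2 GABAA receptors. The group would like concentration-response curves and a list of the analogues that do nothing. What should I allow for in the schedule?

I need room for one extra curve per apparent negative. Some benzodiazepines halogenated at that position barely move the current alone but reduce it once flumazenil is there, so single curves could put active compounds on my list.

I'll cover 0.96 to 3000 nM with and without 3000 nM flumazenil, at least four times independently, normalising each arm to its own vehicle. Anything that reliably goes under the GABA-plus-flumazenil baseline gets written up as inhibiting in flumazenil's presence, with the mechanism left open. I'm booking the additional sessions before I promise the list.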